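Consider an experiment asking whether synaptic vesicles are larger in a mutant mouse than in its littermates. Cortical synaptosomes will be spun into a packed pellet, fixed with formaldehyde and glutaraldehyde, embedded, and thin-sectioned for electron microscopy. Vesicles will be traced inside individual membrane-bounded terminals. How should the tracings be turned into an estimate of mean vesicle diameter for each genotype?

The measured objects lie inside terminals whose membranes are resolved in the micrograph. Clumping, whether caused by formaldehyde in suspension or by pelleting, misleads when several synaptosomes are read as one particle, corrupting size, intensity or marker pairing. Here the terminals are packed together deliberately, and a neighbor contributes nothing to a vesicle's outline.

The estimate therefore follows from how the image forms. A roughly spherical vesicle gives a roughly circular profile of area A. Since A = πd²/4, its diameter is d = 2√(A/π). A section that only grazes a vesicle gives a small, indistinct profile, so keep section thickness constant and trace only clear membranes, always along the same edge and blind to genotype.

Vesicles in one terminal share a history, as do terminals from one mouse. Average the diameters within each terminal, then average the terminal means within each animal. Those animal means are the independent observations.

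Nothing in this calculation requires dispersed particles. Fix all pellets identically in aldehyde as planned, and compare the animal means between genotypes.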